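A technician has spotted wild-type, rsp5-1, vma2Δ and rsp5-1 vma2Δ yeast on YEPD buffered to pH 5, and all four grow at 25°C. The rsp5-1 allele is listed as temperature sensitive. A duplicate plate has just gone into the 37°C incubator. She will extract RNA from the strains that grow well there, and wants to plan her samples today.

**Should she plan for an rsp5-1 sample?**

Yes. Although RSP5 is essential, pH 5 YEPD suppresses this allele's temperature sensitivity. She should expect clear growth at 37°C, though perhaps smaller colonies than wild type.

**Which strain will probably yield too few cells?**

The double mutant will, because rsp5-1 combined with a V-ATPase deletion grows very poorly at 37°C on this medium.

**How can she check?**

The evidence for suppression is qualitative, so she should spot rsp5-1 and wild type on buffered and unbuffered YEPD at both temperatures.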